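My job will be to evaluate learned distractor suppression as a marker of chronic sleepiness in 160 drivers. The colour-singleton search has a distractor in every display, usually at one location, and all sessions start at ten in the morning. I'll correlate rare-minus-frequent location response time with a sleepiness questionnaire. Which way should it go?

Most people would ask about time of testing, but that is fixed. I'm more struck that I'm measuring how much of a penalty disappears without knowing how big the penalty is. Anything that enlarges a score gets mistaken for what the score is named after, as when crossing nerve fibres inflate an MRI index meant to track water moving alongside vessels.

If sleepy drivers are more distractible, they have more to suppress. The correlation would be pushed positive, and I might report that they learn better.

Since suppression partly reflects capture, I need distractor-absent trials in the task. I'll take capture as rare-location minus absent time, from rare-location trials not used for suppression, and report the sleepiness correlation both raw and adjusted for it. A few extreme drivers could also make the marker seem stable, so I'll plot odd against even trials and redo reliability and correlations without bivariate outliers.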